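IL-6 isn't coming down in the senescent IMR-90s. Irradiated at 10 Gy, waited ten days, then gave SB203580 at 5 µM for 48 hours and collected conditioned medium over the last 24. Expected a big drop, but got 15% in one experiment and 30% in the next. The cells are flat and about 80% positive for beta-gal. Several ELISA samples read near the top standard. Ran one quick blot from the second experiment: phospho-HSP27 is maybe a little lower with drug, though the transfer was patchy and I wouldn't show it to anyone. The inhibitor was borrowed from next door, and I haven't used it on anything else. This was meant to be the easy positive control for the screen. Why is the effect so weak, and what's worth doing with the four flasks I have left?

I'd suspect ELISA compression first, then incomplete or overly brief inhibition. The senescence itself sounds convincing.

- Readings near the top standard can hide a large drop. Before using any flasks, rerun saved medium at 1:5, 1:20 and 1:100, normalising to cell number if you can. Corrected values that rise with dilution confirm compression.
- The borrowed stock is unproven. Buy fresh SB203580 and repeat the blot on leftover lysate, with total HSP27 and a Ponceau check.
- Your collection began only 24 hours into treatment, which may be early for an established secretory phenotype. Treat longer, replacing drug daily.

Reseed two flasks into 12-well plates at equal density, keeping two for a repeat. After two or three days' recovery, compare DMSO, old and fresh SB203580 at 10 µM, and BIRB 796 at 1 µM, for two and five days. Wash before the final 24 hours and collect in low-serum medium containing drug, since SB203580 is reversible. Count cells and lyse matched wells for phospho-HSP27.

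If only fresh drug works, it was the stock, and if only five days works, it was timing. If phospho-HSP27 disappears but IL-6 holds, secretion is largely p38-independent under your conditions. In that case, start treatment just after irradiation next time, or try an IKK inhibitor as the screen's control. Should phospho-HSP27 persist even with fresh drug, another kinase may be maintaining it, so blot total MK2, p38's direct substrate, where loss of the upper, activated band confirms inhibition.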